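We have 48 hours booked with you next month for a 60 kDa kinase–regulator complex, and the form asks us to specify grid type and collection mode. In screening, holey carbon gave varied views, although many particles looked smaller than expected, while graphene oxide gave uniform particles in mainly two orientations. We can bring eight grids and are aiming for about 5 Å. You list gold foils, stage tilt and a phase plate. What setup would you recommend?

I would request gold foils, with and without graphene oxide, and conventional defocus collection with an optional tilt trial. The undersized particles on holey carbon suggest dissociation or damage at the air-water interface, so graphene oxide is the safer start, provided its classes show both subunits.

Beforehand, check whether the holey carbon data hide an intact minority. Remove the dominant undersized classes from the full stack and repeat 2D classification with more classes, looking for complete views that graphene oxide lacks.

1. Bring two plain graphene oxide grids, two with amine or polylysine treatment to change the orientations, and four uncoated, two of them with about 4 mM CHAPSO and 5 mg/mL or more of complex. Use R1.2/1.3 foils.
2. Spend the first eight hours screening with live 2D classification, choosing the thinnest ice that holds intact particles.
3. Collect untilted at 300 kV, about 0.8 Å per pixel, 50 to 60 electrons per Å² and 0.8 to 2 µm underfocus, with an energy filter if available. If uncoated grids add complete views, budget their time from the intact yield per micrograph and merge only intact particles.
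4. If views remain limited, test 30° tilt for two hours. Give it about half the remaining time only if sharp new views improve the map, since tilt costs signal at 60 kDa.

I would skip the phase plate, which slows collection and adds no views. If the detergent grids show intact, varied particles, favour them for their lower background.

Reaching 5 Å is ambitious, so prescreen if possible. If the complex still separates, try mild BS3 crosslinking beforehand. A rigid Fab is the best fallback for poor alignment.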